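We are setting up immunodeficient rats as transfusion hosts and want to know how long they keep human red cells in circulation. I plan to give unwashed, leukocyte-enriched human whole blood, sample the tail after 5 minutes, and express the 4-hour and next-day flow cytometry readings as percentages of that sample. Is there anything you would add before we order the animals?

I would add a pilot. In tail-tip samples from immunodeficient NSG mice, this product can give red cell frequencies that climb for 2–4 hours, pushing apparent survival above 100%. That is a risk in your rats, and you should check it before assuming either shape.

Bleed 3–5 animals at 2, 5, 30, 120 and 240 minutes. Plot the raw human frequencies, and look outside the single-cell gate for aggregates. If values climb after 5 minutes, repeat with labeled host red cells as a tracer and a second sampling site, to distinguish returning cells from an undercounted first sample.

Whatever the shape, dividing by the first reading hides any loss before it. Call those percentages relative survival and show the raw values with them.

If the pilot only falls, keep your 5-minute baseline, or use 2 minutes if early loss matters. If it climbs, fit no half-life from that baseline. Try leukoreduced packed red cells first, since they decline without rebound in the mice, and repeat the pilot with them.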